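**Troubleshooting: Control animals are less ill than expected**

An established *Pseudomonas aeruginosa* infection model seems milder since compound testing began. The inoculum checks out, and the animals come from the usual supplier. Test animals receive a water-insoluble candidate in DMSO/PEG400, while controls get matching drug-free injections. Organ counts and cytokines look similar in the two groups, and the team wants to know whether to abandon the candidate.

Suspect the vehicle before rejecting the drug. Typical PEG400 concentrations inhibit this organism, and 5% DMSO/40% PEG400 can suppress organ burden and inflammation even when injected elsewhere. Matching the controls cannot reveal a benefit once the solvents have removed the disease. Put inactivity ahead of solubility, and try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. Animal evidence is sparse, so check the old and new vehicles in growth curves, then against equal-volume saline in infected animals on your actual regimen. Retest the drug, with both controls, in a vehicle that barely shifts the readouts.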